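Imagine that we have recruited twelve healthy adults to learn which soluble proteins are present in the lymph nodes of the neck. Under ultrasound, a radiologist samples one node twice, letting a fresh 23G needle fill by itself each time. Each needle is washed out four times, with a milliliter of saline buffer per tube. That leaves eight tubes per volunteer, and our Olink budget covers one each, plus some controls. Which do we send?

Send the supernatant from the second needle's first wash. You may prefer the first needle because it met undisturbed tissue, but it tends to recover less protein, less consistently, and you are diluting mere microliters about a hundredfold. Redness alone should not put you off. Load a matching needle with each volunteer's finger-prick blood, wash it into one milliliter, and treat it identically. Proteins detected only in the aspirate are hard to blame on blood. Support for this choice is still limited, so pilot both needles if possible, comparing abundance and agreement between volunteers.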